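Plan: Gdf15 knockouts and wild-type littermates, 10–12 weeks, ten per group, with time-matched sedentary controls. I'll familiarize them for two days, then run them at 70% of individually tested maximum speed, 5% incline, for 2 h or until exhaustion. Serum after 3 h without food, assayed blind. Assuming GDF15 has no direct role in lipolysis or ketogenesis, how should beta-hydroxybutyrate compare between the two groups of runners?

Beta-hydroxybutyrate rises when liver glycogen falls, insulin drops relative to glucagon, and adipose tissue supplies fatty acids for hepatic oxidation. Prolonged running promotes all of these, and going without food sustains ketogenesis. The concentration therefore depends mainly on relative exercise intensity, duration and time since eating.

Could individual speeds and stopping at exhaustion give the genotypes different metabolic challenges? Running each mouse at 70% of its own maximum approximately matches relative intensity, which matters more for fuel use than identical belt speed. Some mice may stop early, but that adds scatter unless one genotype consistently stops much sooner. Young Gdf15 knockouts are broadly healthy, and nothing here suggests a large endurance difference from their littermates. The two-hour cap limits how far durations can diverge, and a mouse that reaches exhaustion earlier will still have drawn heavily on its fuel stores. Both genotypes also share the same three hours without food. Modest differences in running time are therefore unlikely to separate the group means, and the treadmill records will document speed and duration anyway.

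With no direct role for GDF15 in lipolysis or ketogenesis, beta-hydroxybutyrate should be about the same in knockout and wild-type runners. Both should be above their time-matched sedentary controls by a similar amount. In the two-way analysis, I expect a clear exercise effect, with no appreciable genotype effect or genotype-by-exercise interaction.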